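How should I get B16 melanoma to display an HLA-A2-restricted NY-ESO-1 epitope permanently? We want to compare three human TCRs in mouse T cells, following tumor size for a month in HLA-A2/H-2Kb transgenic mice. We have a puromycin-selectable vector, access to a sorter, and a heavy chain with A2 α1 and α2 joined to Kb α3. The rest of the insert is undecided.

Notice that your presenting molecule is assembled from two species. Recipes for either parent protein are tempting to copy, but their success doesn't establish that they work in a mixture of the two, even when every necessary piece is there.

For you, the familiar recipe would be a single-chain trimer with mouse β2m to suit the host, plus Y84A or a Y84C disulfide trap. On A2/Kb, either version can go entirely unrecognized by T cells that readily kill peptide-pulsed targets, for reasons still unknown. All three receptors could look useless. Coexpressing the heavy chain and full-length antigen can fail too, possibly through poor processing or loading in mouse cells.

Start with a trimer that uses human β2m, keeps tyrosine 84 and carries H74L, in mature numbering. Put the epitope directly after the human β2m leader. Follow it with 15 residues of glycine-serine linker without cysteine, mature human β2m, another 20 residues of linker, and the membrane-anchored heavy chain. Human β2m need not cause rejection in these mice, though you should compare engineered and parental tumor growth.

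The evidence for this design is narrow, and doesn't say which of the three choices matters, so validate it with your epitope. First confirm that the T cells respond to pulsed cells bearing the untethered heavy chain. Then stain your new line for human β2m, and test killing and cytokine release against it and an irrelevant-epitope version before implanting anything.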